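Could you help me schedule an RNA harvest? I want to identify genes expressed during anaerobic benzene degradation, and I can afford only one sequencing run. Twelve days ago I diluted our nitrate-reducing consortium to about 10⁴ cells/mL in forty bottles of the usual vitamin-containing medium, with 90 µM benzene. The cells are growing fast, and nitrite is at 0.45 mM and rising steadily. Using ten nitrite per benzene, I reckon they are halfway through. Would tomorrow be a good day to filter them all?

Timing a harvest from nitrite is common, but it credits benzene with all the nitrate reduction, and your bottles have probably consumed hardly any. Following such a dilution, other members can grow first and produce this much nitrite, apparently using the vitamins. Tomorrow's RNA could mostly describe those organisms. The phase you want is likely to come when nitrite accumulation slows.

Here is what I would do.

1. Postpone filtering and run headspace gas chromatography on every bottle. Above all, let measured benzene loss decide the harvest. Until then, log only nitrate-reducing activity.
2. Start uninoculated, benzene-free and vitamin-free controls, with a few fresh complete bottles for comparison. The vitamin explanation is inferred from timing, and other donors may contribute.
3. Keep measuring benzene, nitrate and nitrite together. Plot nitrite versus nitrate used, and benzene versus nitrite. When nitrite stops matching nitrate loss one-for-one, sample more often and confirm that benzene is falling. No universal nitrite concentration marks this change.
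4. Harvest each bottle at its own stage. Take several before benzene falls, as a reference, and several when about half has gone. Some may finish before others begin. Do not estimate halfway from background-subtracted nitrite, because it can understate consumption severalfold and you could miss the window.
5. Save material for cell counts and 16S sequencing. Multiply the counts by copy-number-corrected fractions to see whether likely degraders, such as Peptococcaceae, have expanded. The densest bottles need not be the active ones.
6. Before paying for libraries, calculate electrons accepted as 2 × nitrite formed + 5 × (nitrate consumed − nitrite formed), assuming denitrification. The surplus over benzene-free controls should be compatible with 30 per benzene lost, once you allow for biomass.

Then sequence the confirmed degrading samples alongside your references, accounting for the change in degrader abundance when you compare expression.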